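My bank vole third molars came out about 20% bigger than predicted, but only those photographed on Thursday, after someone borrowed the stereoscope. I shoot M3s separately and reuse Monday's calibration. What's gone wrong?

Most likely the borrower changed the zoom, so Monday's calibration no longer fits Thursday's photographs. A 20% excess in area needs only about 10% more magnification, which is easy to miss. A swapped auxiliary lens or camera adapter would do the same, as would a higher capture resolution.

First compare the pixel dimensions of Monday's and Thursday's files, which will reveal a resolution change. Then, if nobody has touched the scope since, photograph a stage micrometer before adjusting anything and use that to recalibrate Thursday's images.

If the settings have already moved, reshoot five or so of Thursday's teeth with a fresh scale, plus a couple of earlier ones as controls. A constant ratio between new and old values gives you the correction for Thursday's batch. Remember to square a length factor before applying it to areas. If the ratio varies, the zoom or tooth tilt changed during the session, and you should reshoot the lot. Check anything photographed since Thursday too.

From now on, photograph the scale at the start and end of every session, and use a zoom click stop if you have one. Better still, keep a scale in each frame at crown height, since shooting M3s separately means calibration errors don't cancel in your ratios.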